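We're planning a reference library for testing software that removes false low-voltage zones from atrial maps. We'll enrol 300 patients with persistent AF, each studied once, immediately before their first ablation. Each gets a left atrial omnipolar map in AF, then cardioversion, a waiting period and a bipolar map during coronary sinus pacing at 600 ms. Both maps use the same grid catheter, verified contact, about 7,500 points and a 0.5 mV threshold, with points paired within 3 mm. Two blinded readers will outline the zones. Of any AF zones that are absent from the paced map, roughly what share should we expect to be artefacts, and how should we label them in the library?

Let's start with what 0.5 mV means. It became a marker of abnormal atrial tissue in bipolar maps made during sinus or paced rhythm, where an organized wavefront crosses recovered muscle. In AF we have short cycles, incomplete recovery, collision and functional block, all of which reduce voltage in viable tissue. We should therefore expect many AF zones to disappear on pacing even if every measurement is correct.

How much could technical error add? Verified contact and 7,500 points make poor apposition and interpolation unlikely explanations for large zones. Pairing within 3 mm leaves uncertainty mainly at borders and in small patches, and blinding limits reader bias. We do switch from omnipolar to bipolar recording, but omnipolar voltage approximates the best-aligned bipole, so that difference alone should tend to shrink the AF zones.

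That leaves the assumption that normal paced voltage proves the AF finding false. Pacing at 600 ms from one site is an undemanding test. Tissue with patchy fibrosis or poor coupling may pass it and still conduct badly at fibrillatory rates. A vanishing zone could thus reflect passing collisions in healthy muscle, a reproducible rate-dependent abnormality or a recording error. With one map per rhythm and no independent tissue reference, we cannot separate these, and 300 patients will only make the discordance rate more precise.

We would expect technical artefacts to be a minority on physiological grounds, but this design cannot supply a percentage. Calling all vanishing zones false carries a serious risk of rewarding software for erasing real physiology. We should label them “low voltage in AF only, cause undetermined” and exclude them from artefact-removal scoring. To obtain scorable examples, we should record the zones again for longer before cardioversion, marking those that persist as reproducible and reserving “artefact” for those with a demonstrable recording fault.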